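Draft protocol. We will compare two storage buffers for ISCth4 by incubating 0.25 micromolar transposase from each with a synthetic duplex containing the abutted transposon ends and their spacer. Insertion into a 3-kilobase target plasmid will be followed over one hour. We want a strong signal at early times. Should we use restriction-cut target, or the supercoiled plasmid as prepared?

Comments. The choice of substrate form matters whenever an enzyme has several steps, because their preferences can conflict. With ISCth4, supercoiled donor can leave Figure-eight formation undetectable, so that assay starts from linearized plasmid.

That difficulty arises only when the enzyme must join the ends itself. Your duplex supplies them already joined, and the plasmid is only a target. ISCth4 integrates preformed junctions much faster into supercoiled DNA than into linear DNA, so the second option is the right one.

1. Use the supercoiled target as prepared, in equal amounts from one batch.
2. Add the junction duplex and 0.25 micromolar transposase from each storage buffer, matching the final buffer composition.
3. Include a no-protein tube.
4. Stop samples at matched times and compare early integration rates.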